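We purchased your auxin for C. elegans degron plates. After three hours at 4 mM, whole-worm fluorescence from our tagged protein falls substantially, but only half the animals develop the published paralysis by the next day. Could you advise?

The likeliest explanation is that enough protein remains in the cells that matter for movement. The substantial drop in fluorescence indicates that the auxin is active, but a whole-worm measurement can hide residual protein in a small tissue, particularly neurons.

The quickest check is to image moving and paralyzed animals from the same plate the next day, looking at the relevant tissue with identical settings and an untagged control for autofluorescence. Then consider these causes:

1. If the movers retain signal in that tissue, depletion is incomplete. Confirm that your TIR1 driver matches the published one and that both TIR1 and the tagged allele are homozygous. A segregating, silenced or extrachromosomal TIR1 transgene can give a split result, so rederive the line from single animals or use a stronger integrated driver.

2. If signal falls at three hours but returns overnight, exposure may be inadequate. Use fresh plates, mix the auxin thoroughly into agar cooled to about 55°C, and protect them from light. Keep lawns thin and even, and exclude animals that have left the agar.

3. If both groups are equally dark, timing or scoring may differ from the published protocol. Match its stage, temperature and definition of paralysis, since animals that lie still may move when prodded. Synchronize the worms, try starting one stage earlier, and score at 24 and 48 hours. Protein below your detection limit may also still be functional.

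4. Your auxin form or solvent may differ from the published one. For some targets, IAA and water-soluble K-NAA give different phenotypes even when both deplete the protein quickly. The reason is unknown and neither is consistently better, so score paralysis on both side by side, each with its own solvent control.

For the next run, I suggest three plates of about 30 synchronized animals per condition, including your strain on solvent alone and a TIR1-only strain on auxin. If possible, run the published strain alongside. I would stay at 4 mM, because higher doses increase side effects and are unlikely to overcome limiting TIR1.

If paralysis remains partial, combine auxin with RNAi against the same gene, bearing in mind that neurons usually need a sensitized background, or place the tagged allele over a null to reduce the starting protein level.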